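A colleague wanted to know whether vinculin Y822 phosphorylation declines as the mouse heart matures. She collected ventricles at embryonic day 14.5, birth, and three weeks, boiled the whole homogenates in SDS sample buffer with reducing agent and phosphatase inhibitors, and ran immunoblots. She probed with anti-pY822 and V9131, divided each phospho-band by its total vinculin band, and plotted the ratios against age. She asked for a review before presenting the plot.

Her normalization is appropriate. This antibody pair causes trouble in fixed sections of developing heart, where pY822 appears mostly as cytoplasmic puncta that V9131 fails to label. In those images, the total channel cannot serve as a mask or a pixelwise denominator. The suggested explanation, still unproven, is that an altered conformation conceals the epitope.

Her samples, however, were boiled in SDS and separated on a gel. The protein is unfolded and stripped of its binding partners, and vinculin from adhesions and cytoplasm runs together. The total band is therefore a suitable reference for the phospho-band.

She should proceed in the usual way. After confirming that both signals fall within the linear range of detection, she should subtract local background and divide phospho by total for each lane. She can then express the ratios relative to one age and compare independent biological samples. As with any such blot, the values describe relative phosphorylation and are not absolute percentages. The plot needs no additional correction for her choice of monoclonal.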